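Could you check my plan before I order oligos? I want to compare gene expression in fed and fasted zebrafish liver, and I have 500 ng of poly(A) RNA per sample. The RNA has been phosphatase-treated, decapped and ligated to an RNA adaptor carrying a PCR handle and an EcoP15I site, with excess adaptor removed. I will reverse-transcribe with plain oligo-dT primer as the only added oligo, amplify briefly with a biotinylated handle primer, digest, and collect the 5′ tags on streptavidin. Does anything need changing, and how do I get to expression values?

Your plain primer is fine. The design that calls for a modified one is template switching, where unmodified oligo-dT can yield byproducts containing its own sequence. The suspected route is that reverse transcriptase copies to the primer's free 5′ end and jumps onto the switching oligo, gaining its handle. Putting 5′ biotin-TEG on both oligos suppresses those products, although the evidence is only qualitative.

Your handle is already ligated to the RNA, and your reaction contains no switching oligo, so proceed as planned.

1. Order the unmodified primer with an EcoP15I site and a 20-base oligo-dT stretch. Keep the 5′ adaptor's handle out of it.
2. Reverse-transcribe equal amounts of each sample, then hydrolyze the RNA.
3. Make double-stranded cDNA with about three PCR cycles, using the biotinylated handle primer and the plain oligo-dT primer.
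4. Digest with EcoP15I, bind to streptavidin beads and wash away unbound fragments.
5. Ligate a sequencing adaptor with a degenerate two-base 5′ overhang.
6. Amplify for about twelve cycles from that adaptor and the handle. Gel-purify the band corresponding to both adaptors plus roughly 25 bases.
7. Sequence from the adaptor added in step 5, so that the first bases vary between reads. Run your usual quality checks, trim and map.
8. Assign tags to genes. Where untranslated regions are poorly annotated, extend the gene to cover its tag peak without overlapping a neighbor on the same strand.
9. Multiply each gene's count by one million and divide by all mapped tags. Do not correct for length, because a transcript supplies one tag however long it is.

Confirm several fasting responses by qRT-PCR. Give fed-to-fasted ratios more weight than absolute levels, since internal EcoP15I sites can skew nearby counts about threefold.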